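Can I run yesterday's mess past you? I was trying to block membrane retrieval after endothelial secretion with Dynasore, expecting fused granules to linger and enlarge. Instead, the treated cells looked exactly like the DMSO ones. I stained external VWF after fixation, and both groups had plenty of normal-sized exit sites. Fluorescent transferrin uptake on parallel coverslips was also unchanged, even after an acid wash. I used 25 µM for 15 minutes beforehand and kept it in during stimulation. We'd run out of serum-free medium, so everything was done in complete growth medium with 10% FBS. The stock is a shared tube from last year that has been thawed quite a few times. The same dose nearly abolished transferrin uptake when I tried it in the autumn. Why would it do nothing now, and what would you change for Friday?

The serum is the likeliest culprit. Dynasore binds serum proteins and loses much of its activity, and 25 µM is already a low dose. The old stock is the second suspect. Since transferrin uptake was unchanged, dynamin wasn't inhibited, so yesterday doesn't count against your idea.

For Friday, I would do the following.

1. Rinse twice and use serum-free, BSA-free medium throughout. HEPES-buffered HBSS with calcium and magnesium will do.
2. Make fresh stock in dry DMSO and freeze single-use aliquots. Pretreat at 80 µM for 30 minutes and keep it in during stimulation, with matched DMSO.
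3. Run a transferrin test beforehand, using a 5 to 10 minute pulse and your acid wash. Compare old and fresh stock at 25 µM without serum, fresh at 25 µM with serum, fresh at 80 µM without, and DMSO controls. If the old stock works without serum, the medium was to blame. If only fresh works, discard the shared tube.
4. Add a membrane readout, such as surface P-selectin or CD63 over a 30 minute chase, because external VWF can look normal even when retrieval is blocked.

If fresh Dynasore fails, try Dyngo-4a at 30 µM, also without serum. Both have off-target effects, so confirm any phenotype with dynamin 2 knockdown or the K44A mutant.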